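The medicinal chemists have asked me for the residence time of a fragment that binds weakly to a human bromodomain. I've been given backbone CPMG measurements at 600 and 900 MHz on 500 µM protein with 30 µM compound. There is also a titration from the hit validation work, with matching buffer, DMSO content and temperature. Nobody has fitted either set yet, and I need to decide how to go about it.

I should pin the occupancy to the titration Kd and leave the bound R2 free. A fragment adds almost no mass, but it might swap between poses and broaden the bound signals anyway. If I force one R2 on both states, the optimizer will account for that broadening by reducing the occupancy. Binding could look about ten times weaker than it is, with nothing wrong in the curves or shifts. That warning rests on limited experience with peptides, so I need to test it here.

I'll start with the highest compound concentrations. Are pocket peaks weaker than incomplete saturation can explain? If so, I'll record a warmer spectrum, since recovery would point toward exchange. Then I'll fit Kd from the fast-exchanging peaks, or use full lineshapes.

With P = 500 µM, L = 30 µM and S = P + L + Kd, my fixed occupancy is pB = [S − √(S² − 4PL)]/(2P). Both fields go into one Bloch-McConnell calculation with a single kex. Each residue gets one |Δω| in ppm, plus a free and a bound R2 at each field.

From there, koff = (1 − pB)kex, kon = koff/Kd, and the residence time is 1/koff. I'll repeat everything over the uncertainties in Kd, P and L.

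For comparison, I'll float pB with equal R2 values and see whether (1 − pB)(L/pB − P) matches the titration Kd. If it does and the bound peaks are sharp, the simpler model is fine. Otherwise, I want my constrained fit to give an equal or slightly lower χ², keep the titration shifts, and put high bound R2 values where peaks faded. I can't count its Kd as confirmation, because I supplied it.

The chemists will get both residence times, as theory suggests that the conventional kex takes up the R2 difference. I won't describe individual poses from an effective R2. That would take more data and at least three states.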